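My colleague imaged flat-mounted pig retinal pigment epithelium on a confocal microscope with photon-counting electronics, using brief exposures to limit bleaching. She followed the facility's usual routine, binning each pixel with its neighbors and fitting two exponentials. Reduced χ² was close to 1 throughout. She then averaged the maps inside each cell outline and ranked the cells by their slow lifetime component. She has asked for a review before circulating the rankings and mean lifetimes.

Good χ² cannot exclude low-count bias. She should sum raw decays within each cell, excluding borders, and refit those reaching 300 photons by maximum likelihood. Mean lifetimes will probably lengthen, perhaps because the slow tail becomes better sampled. Findings vary among laboratories, and counts and fitting method can matter, so she should tabulate her own paired differences.

The slow component will still repeat poorly. Her rankings should use phasor coordinates instead: each cell's photon-weighted averages of cos(ωt) and sin(ωt), where t is arrival time and ω is 2π times the pulse rate.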